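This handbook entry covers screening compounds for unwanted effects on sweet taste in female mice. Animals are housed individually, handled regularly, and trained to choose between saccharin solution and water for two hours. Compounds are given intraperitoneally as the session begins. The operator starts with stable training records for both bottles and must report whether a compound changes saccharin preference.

Handling alone may be inadequate preparation. In males drinking sucrose, an unfamiliar injection can lower preference by increasing water intake alone. The evidence is limited and does not cover females or saccharin, so reserve two weeks and check.

1. Log each bottle over four uninjected sessions, subtracting drip from an empty cage. Water volumes are small enough for leakage to distort them.
2. Inject vehicle immediately before the next session. Extra water with steady saccharin suggests that the procedure itself is lowering preference.
3. Repeat every day until compound dosing. The response can keep returning with alternate-day injections, whereas it tends to subside with daily ones.
4. Require three successive injected sessions with water and preference inside their uninjected ranges, extending the series as needed. This is a working convention. Steady saccharin, steady totals and normal rest days can all hide a continuing response.
5. Take the closing vehicle sessions as baseline and include vehicle controls on test day, so that every comparison involves an injection.
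6. Report both volumes. If water climbs in all groups, habituate longer and retest before blaming taste.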